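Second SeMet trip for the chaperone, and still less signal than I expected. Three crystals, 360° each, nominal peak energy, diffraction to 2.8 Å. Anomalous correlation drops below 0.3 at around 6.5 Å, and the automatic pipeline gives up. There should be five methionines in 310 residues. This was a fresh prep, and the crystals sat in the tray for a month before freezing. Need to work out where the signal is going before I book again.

My best bet is that I missed the real peak by using the nominal energy, possibly with oxidation during that month in the tray. Five ordered seleniums in 310 residues should give Bijvoet differences of roughly 4%, which is normally enough. In order, I need to check these:

- The energy may have been wrong. The white line is only a few eV wide, and oxidation shifts it upward, while mixed states flatten it. I'll run a fluorescence scan on a spare crystal and choose the peak with CHOOCH. Without a scan, about 12.70 keV is safely above the edge.
- Incorporation may be low. Intact mass should show 47 Da extra per methionine, with additions of 16 Da suggesting oxidation. If it is poor, I'll regrow in minimal medium with 60 mg/L SeMet, using B834 or adding the inhibitory amino acids 15 minutes before induction, with no rich medium carried over.
- Radiation damage or merging may be erasing the signal. I'll compare each crystal alone, and its first 180° against its last, with Friedel mates separate and indexing consistent. Better early data would mean damage, while better individual crystals would mean a merging problem.
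- The methionines may be disordered. An AlphaFold model will show whether they sit in flexible regions, and my five may include an initiator that is cleaved. If few are ordered, I can mutate two or three buried leucines to methionine.

Mass spectrometry and reprocessing come first, since neither needs beam time. I'll also try molecular replacement with the predicted domains followed by MR-SAD, which could solve it from the data I already have.

I'll book once incorporation is above about 90%, keeping 1 mM TCEP in the protein and freezing crystals within days of growth. Then I'll collect several low dose 360° sweeps in different orientations, staying under about 5 MGy per crystal. A few mercury or platinum soaks can come along as backup.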